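Taken at face value, a calorimeter scan of freshly wetted acrylic film says that none of the water bound to the polymer can freeze. Soak the film for a week, however, and the missing freezing peak appears. The first scan probably comes before water has worked its way inside.

Gene expression in dissected fly brains invites a similar mistake. An hour in concentrated potassium chloride induces little besides stress genes, although an hour is ample after stimulation by light. Nobody knows why the salt acts slowly, but another half hour brings a fuller response. Film and brain share a problem of inference: how far a process has got is taken for how far it can go.

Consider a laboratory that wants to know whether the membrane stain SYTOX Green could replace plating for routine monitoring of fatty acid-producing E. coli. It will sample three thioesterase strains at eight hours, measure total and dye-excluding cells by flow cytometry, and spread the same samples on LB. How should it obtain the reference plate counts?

The reference is itself the outcome of a gradual process, and reading it midway will classify the unfinished as incapable. A living cell without a visible colony corresponds to the absent peak or the gene not yet induced. Early counts would understate culturability, exaggerating the number of cells that are intact yet unable to grow, and would do so unequally across strains.

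No single soak time or harvest time has an equivalent here, because similar producers recover on different schedules, probably reflecting variable delays after injury. Colonies can accumulate for about five days, and a slow strain may finish far ahead. Each reference count must be followed to its own plateau.

Incubate several dilutions overnight at 37°C, then keep them from drying at room temperature. Mark fresh colonies daily, allowing five days or longer, until all strains have been unchanged for two days. Calculate culturable fractions from plates with 30–300 final colonies. Intact cells may still greatly outnumber culturable ones, so report the stain alongside these plateau counts.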